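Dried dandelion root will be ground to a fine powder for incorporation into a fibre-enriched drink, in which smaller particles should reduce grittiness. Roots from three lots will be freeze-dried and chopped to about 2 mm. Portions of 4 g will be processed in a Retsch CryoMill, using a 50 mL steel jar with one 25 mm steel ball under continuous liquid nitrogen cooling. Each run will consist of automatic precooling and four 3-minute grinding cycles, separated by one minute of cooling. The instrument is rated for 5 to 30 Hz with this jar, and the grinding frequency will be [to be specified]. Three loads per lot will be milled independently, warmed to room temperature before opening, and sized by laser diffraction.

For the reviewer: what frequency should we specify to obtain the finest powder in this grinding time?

With the jar, ball, load and time fixed, frequency controls both how often the ball strikes and how hard. Raising it increases both, so the highest setting should give the finest powder unless the extra energy starts joining particles together or softening them.

Softening is the most plausible concern for dandelion root, which is rich in inulin and sugars that become sticky when warm or damp. In an uncooled mill, hard grinding could turn the fines into a cake on the ends of the jar. Here the root is freeze-dried, precooled and ground under continuous liquid nitrogen cooling, with pauses between cycles. It should remain far below the temperature at which those carbohydrates soften, and the cold should also help the fibrous cell walls to fracture.

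Very fine dry particles can still pack together and cushion the ball. However, twelve minutes of grinding from 2 mm pieces of tough plant tissue is more likely to bring diminishing returns than a true increase in size. The coarse fibre fragments that cause grittiness are also the ones most likely to survive gentler impacts. A 4 g portion should leave the ball room to travel in a 50 mL jar while providing enough material to keep it from striking bare steel, and the whole proposed range is within the rating for this jar.

After milling, cold powder could collect condensation and form lumps that would be sized as large particles. The protocol already prevents this by warming the jar before opening. Some inulin may dissolve in the finished drink, leaving the insoluble fibre to determine mouthfeel, but that also favours breaking the fibre as thoroughly as possible. Three independent loads from each of three lots will show how reproducible the result is.

I recommend specifying 30 Hz and proceeding as written. I am confident that it is the best choice for fineness within this grinding time, although the gain over a slightly lower setting may be modest.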